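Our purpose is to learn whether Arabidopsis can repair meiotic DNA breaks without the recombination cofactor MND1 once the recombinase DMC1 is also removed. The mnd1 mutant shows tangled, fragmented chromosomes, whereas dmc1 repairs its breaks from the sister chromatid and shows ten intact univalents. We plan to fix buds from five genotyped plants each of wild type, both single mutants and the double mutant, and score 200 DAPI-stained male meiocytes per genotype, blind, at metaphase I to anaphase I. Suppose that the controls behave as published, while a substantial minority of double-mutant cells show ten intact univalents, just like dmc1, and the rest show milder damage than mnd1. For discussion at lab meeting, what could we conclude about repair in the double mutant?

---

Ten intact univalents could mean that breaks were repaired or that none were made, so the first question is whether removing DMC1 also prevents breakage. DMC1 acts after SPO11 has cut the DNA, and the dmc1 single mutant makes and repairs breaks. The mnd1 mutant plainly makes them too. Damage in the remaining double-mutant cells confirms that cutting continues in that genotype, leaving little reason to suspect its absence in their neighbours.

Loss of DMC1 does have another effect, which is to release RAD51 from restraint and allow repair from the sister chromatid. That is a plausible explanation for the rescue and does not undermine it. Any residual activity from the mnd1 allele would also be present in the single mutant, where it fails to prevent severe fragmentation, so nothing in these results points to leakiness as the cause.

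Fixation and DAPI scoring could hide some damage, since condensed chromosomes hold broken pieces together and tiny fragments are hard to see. The issue is then whether the chosen stages remove that support. At metaphase I, cohesin still binds sisters along their length. Anaphase I frees the arms, but each univalent generally moves as a pair of chromatids joined around the centromere. A break bridged by the sister in that region, or an unresolved link between sisters, might show nothing until the second division pulls them apart. Ten intact univalents are therefore predicted both by completed repair and by damage that has not yet been put under strain. Scoring more cells at the same stages would only measure that ambiguous class more precisely. How much is actually concealed has to be observed.

The supported conclusion is that loss of DMC1 softens the appearance of mnd1 in meiosis I, with no firm evidence that any cell has finished repair. The deciding comparison should be fragments and bridges at anaphase II, in about fifty cells per genotype, backed by seed counts. Hidden damage is a credible enough risk that rescue should be claimed only if both measures approach those of dmc1.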